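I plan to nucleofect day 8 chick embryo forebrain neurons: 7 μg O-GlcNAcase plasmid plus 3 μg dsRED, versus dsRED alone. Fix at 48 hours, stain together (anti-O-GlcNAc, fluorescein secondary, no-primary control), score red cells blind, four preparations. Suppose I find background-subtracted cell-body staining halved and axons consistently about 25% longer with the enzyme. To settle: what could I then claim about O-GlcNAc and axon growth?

Let's start with what both groups receive. The pulse, plasmid uptake and dsRED expression could stress neurons and shift O-GlcNAc. But we compare red cells with red cells, so a shared shift changes the baseline without creating a twofold difference.

Next, we have 10 μg of DNA against 3 μg. Extra DNA usually harms neurons, which would tend to shorten axons. It could also reduce dsRED expression and any associated toxicity, but dimmer axons are harder to trace fully. We would need substantial reporter toxicity within 48 hours to explain a 25% gain, which seems unlikely.

Finally, immature dsRED emits some green light, so brighter controls could inflate the fluorescein signal. It would have to supply about half the control signal, and red cells in our no-primary control would show that plainly.

We could therefore claim that O-GlcNAcase overexpression roughly halves cell-body O-GlcNAc immunoreactivity and increases axon length by about 25% at 48 hours, supporting the view that O-GlcNAc restrains axon growth in these cultures. We would not know which proteins are responsible, or whether axons start earlier or extend faster. A catalytically inactive enzyme at 7 μg would match the DNA load and tie the effect specifically to sugar removal.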